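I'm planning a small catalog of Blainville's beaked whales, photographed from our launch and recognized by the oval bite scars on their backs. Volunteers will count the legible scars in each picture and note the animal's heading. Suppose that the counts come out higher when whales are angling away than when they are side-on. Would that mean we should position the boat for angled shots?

First compare the same scars in paired angled and side-on frames from single surfacings, before any screening, with similar range and focus. Your higher counts could merely reflect closer, better-lit pictures or more visible body. Sunken scars can stand out obliquely in Rice's whales, but your species needs its own check. Shuffle the frames and have two people who don't know the hypothesis rate legibility. If angled views win, seek them. If they tie, just keep them. If they lose, aim for side-on views and save readable angled ones to fill gaps.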